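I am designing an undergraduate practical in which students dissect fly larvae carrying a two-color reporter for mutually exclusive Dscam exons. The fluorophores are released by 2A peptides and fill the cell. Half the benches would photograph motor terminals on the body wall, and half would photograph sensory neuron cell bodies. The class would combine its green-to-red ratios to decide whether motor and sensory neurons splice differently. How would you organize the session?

Give every bench the same part of the neuron. With reporters for mutually exclusive cacophony exons, larval motor terminals favor the dominant exon more strongly than their own cell bodies do. Dscam reporters may or may not share this behavior, so your class could mistake an effect of location for different splicing.

Admit terminal values to the shared spreadsheet only if a pilot in a few larvae, imaging both sites of the same identified neurons with matched, unsaturated settings, shows close enough agreement. Write the handout for motor cell bodies versus sensory cell bodies.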